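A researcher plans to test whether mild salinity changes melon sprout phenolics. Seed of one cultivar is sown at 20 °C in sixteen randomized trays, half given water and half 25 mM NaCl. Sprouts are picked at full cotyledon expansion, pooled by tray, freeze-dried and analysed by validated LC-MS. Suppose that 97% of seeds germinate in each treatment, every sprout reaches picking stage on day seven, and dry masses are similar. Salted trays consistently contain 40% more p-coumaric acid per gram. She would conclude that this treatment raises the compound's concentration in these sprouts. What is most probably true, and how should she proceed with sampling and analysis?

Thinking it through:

Could salt simply have delayed development? That would matter, because phenolics change quickly as seedlings grow. But every sprout reached the same stage on the same day. Age and stage are both matched, so I can set that aside.

Did salt select a hardier subset of seeds? Germination was 97% in both groups, and all sprouts reached picking. There is almost no room for selection.

Could the increase come from a smaller denominator? Freeze-drying removes differences in water content, and dry masses are similar. Accumulated salt would add a little mass, which would lower the value per gram slightly. It could not produce a 40% rise. Similar masses also imply more compound per sprout.

Is the replication real? There are eight randomized trays per treatment, each giving one pooled sample. The tray is the correct unit, and the difference is consistent across trays.

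Might the instrument be misled by salt? Extra ions can alter electrospray response. However, sodium and chloride elute well ahead of p-coumaric acid in ordinary reversed-phase separations, and the method is validated. I see little reason to suspect an artefact this large.

Does it matter that much p-coumaric acid can be conjugated or bound to cell walls? It would if she claimed increased synthesis, since release from those pools could also raise the free acid. Her claim is only about the concentration of the compound she measures. A shift in phenylpropanoid metabolism under mild salt is also biologically plausible.

I think it very probable that 25 mM NaCl raises p-coumaric acid by roughly 40% in this cultivar under these conditions. She should go ahead as planned, picking at full cotyledon expansion and pooling by tray. She can compare the eight values per group and report the difference with its confidence interval. Her conclusion stands as worded.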